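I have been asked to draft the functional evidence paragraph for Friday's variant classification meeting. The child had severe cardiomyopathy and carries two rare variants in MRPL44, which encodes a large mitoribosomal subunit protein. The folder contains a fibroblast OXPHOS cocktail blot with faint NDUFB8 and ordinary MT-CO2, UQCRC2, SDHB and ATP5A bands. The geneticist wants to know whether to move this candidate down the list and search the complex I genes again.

Demoting MRPL44 would assume that complex IV is spared, and I don't know that yet. Although mitoribosomes make MT-CO2, its band can remain normal in fibroblasts with real complex IV deficiency, even in severe disease. This could still be a combined defect.

I'll request nuclear-encoded COX4 on its own membrane, since it runs near NDUFB8, plus respiratory chain enzyme activities. Reproducibly low COX4 would show reduced abundance, and complex IV activity below the reference range would establish deficiency. For Friday I'll write, "Complex IV is undetermined. Preserved MT-CO2 does not weigh against these variants."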